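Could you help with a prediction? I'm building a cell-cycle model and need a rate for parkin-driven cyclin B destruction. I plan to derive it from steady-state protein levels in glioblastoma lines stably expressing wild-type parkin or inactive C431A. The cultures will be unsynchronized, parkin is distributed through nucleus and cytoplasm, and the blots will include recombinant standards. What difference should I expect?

Your calculation treats the mutant as identical to wild type in all but one respect. Yet one piece of a protein often serves several ends, and subtracting the mutant then lumps those contributions together. Protein engineers see this on swapping trypsinogen's leading segment to change how it is activated. Yield drops as well, possibly because the segment also helps it fold.

Besides tagging proteins for destruction, parkin represses cyclin transcription. If your mutant makes cyclin B faster, your model will enter that as slower removal, inflating the rate you assign to parkin.

So expect more cyclin B with C431A, probably by more than degradation explains. I can't be certain for alanine, but C431S impairs repression in these cells, which makes mutation of that cysteine an unreliable way to isolate the ligase.

Use intact parkin with an N-terminal nuclear export signal, beside vector and wild type at matched parkin abundance. Once you have confirmed nuclear depletion, look for cyclin B mRNA to recover while its protein stays low. Don't convert that drop into your rate either, because concentrating parkin in the cytoplasm may strengthen degradation. Take the number from half-lives measured in wild-type and vector cells at the same cell-cycle stage, since parkin shifts the mix of stages and cyclin B turnover varies with stage.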